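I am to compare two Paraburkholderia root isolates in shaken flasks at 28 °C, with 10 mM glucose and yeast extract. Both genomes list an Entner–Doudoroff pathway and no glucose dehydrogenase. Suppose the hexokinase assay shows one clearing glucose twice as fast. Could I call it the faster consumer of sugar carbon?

I would be crediting a whole disappearance to one process. When several routes feed a number, the one it is named after gets exaggerated. "Free" cysteine reads high that way, because the capping reagent used to measure it also draws cysteine out of a complex with pyruvate.

My second route would be oxidation to gluconate, which stays outside the cells with all six carbons, unseen by the assay. My winner might merely oxidise faster.

The genomes don't settle it. Burkholderia with no annotated glucose dehydrogenase can accumulate 30–90% of its glucose as gluconate and use it later. For my isolates that is only a suspicion, so I'll assay gluconate throughout growth, check for 2-ketogluconate, and rank them by six times the fall in glucose plus those acids.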